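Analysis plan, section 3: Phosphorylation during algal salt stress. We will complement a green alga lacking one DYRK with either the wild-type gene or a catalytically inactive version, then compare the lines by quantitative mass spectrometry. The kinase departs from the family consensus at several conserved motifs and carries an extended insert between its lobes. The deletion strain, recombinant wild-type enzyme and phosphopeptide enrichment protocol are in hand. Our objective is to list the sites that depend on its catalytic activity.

Phosphopeptide intensities arise from the balance of phosphate addition and removal, so a partly active kinase may keep a site well occupied. In a divergent DYRK, the customary β3 lysine-to-alanine substitution can leave roughly half the activity, making dependent sites appear independent. Because support for this is limited to one enzyme on a generic substrate, we will select the inactive allele experimentally.

Candidates will comprise the lysine substitution, an activation-loop tyrosine-to-phenylalanine change, substitutions at atypical loop positions and a catalytic-aspartate substitution. Wild-type enzyme will be used to establish a substrate and linear reaction time. All candidates will then be assayed together at matched concentrations, with sufficient replication to resolve twofold differences. Percentage activity is defined as 100 × (candidate − mock purification) / (wild type − mock purification).

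A stable candidate close to background will be used for complementation. Dominant negativity will not be a criterion, because it can accompany substantial activity and be absent from inactive alleles. Transcript levels, protein abundance and viability will be checked before site intensities are compared.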